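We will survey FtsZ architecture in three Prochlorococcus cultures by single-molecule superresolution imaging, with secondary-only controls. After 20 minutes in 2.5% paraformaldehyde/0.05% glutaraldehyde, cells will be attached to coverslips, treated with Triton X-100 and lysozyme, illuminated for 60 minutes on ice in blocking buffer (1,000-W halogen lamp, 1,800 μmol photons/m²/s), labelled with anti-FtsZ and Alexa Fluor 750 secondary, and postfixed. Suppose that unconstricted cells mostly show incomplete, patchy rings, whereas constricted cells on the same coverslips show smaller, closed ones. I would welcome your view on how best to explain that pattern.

Let's draw a broken ring beside a small closed one and ask whether our preparation could create that difference.

We might first suspect the hour under the lamp, since excited pigments generate reactive oxygen and halogen lamps give off heat. But the cells are already crosslinked and sitting on ice. Oxidation could cost us some epitopes, but it is unlikely to rearrange a fixed scaffold over the hundred or so nanometres needed to reshape a ring. It would also have to spare constricted cells selectively, although both classes have similar pigments and share a coverslip. The closed rings argue against wholesale damage.

Next we should consider incomplete labelling. Missed molecules can break up a continuous ring, and our secondary-only controls won't test that. Yet equal labelling efficiency on rings of equal density would leave similar gaps per unit length in both classes. A smaller ring has fewer chances to show a gap, so we should compare the fraction of circumference covered in similarly oriented rings. Sampling could exaggerate fine gaps, but it poorly explains long empty arcs beside well-filled rings.

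Our best explanation is therefore stage-dependent organization. FtsZ first gathers at midcell as discontinuous clusters of filaments, which pack more closely as assembly proceeds and the circumference shrinks. Halving the diameter with the same amount of FtsZ would double its density along the ring. We are inferring that sequence from fixed snapshots, and “closed” means continuous at our resolution, so it need not imply one unbroken filament.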